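A test designed around the standard case can make the nonstandard one disappear. Researchers often accept a membrane complex's subunits only if each pulls the other from an extract. Real partners frequently manage just one direction, possibly because they separate during capture, and so go unlisted.

Others look for claudin-23 only at its predicted size on a protein blot. In colon cells it can run several times larger, probably in detergent-resistant assemblies, and seem absent. Both tests turn "different" into "missing".

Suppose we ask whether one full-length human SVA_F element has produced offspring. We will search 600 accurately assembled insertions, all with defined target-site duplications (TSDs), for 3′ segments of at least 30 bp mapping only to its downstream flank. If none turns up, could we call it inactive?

That conclusion rests on absence after filtering, which says little about cases the filter cannot admit. Our length limit is the narrow window on the blot, and unique mapping is the extra test that true partners fail. An active source could score zero, quite apart from offspring that carry no flank.

Remember that an SVA transduction may be only 9 bp, often the parent's TSD alone. Align candidate offspring to this element, check shared variants, and compare their extra bases with the sequence just beyond its tail. For longer segments with several hits, rule out hits that are transduced copies, with trailing poly(A) or a TSD pair enclosing an SVA, and see whether our flank remains.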